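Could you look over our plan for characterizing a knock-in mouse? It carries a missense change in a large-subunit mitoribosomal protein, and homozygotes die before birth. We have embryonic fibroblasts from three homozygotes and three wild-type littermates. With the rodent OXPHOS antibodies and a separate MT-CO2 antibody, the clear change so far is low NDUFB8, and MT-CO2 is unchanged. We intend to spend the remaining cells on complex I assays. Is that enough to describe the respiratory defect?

Reserve cells for complex IV activity and a COX4 blot before committing them to complex I. With impaired mitoribosomes, MT-CO2 can remain abundant while complex IV loses other subunits and function, so your mice could have a combined defect.

1. Assay complexes I to IV in both genotypes, using identically grown cultures. Expect complex II to be preserved.
2. Probe nuclear-encoded COX4 on its own blot, where NDUFB8 cannot overlap it. If you have been normalizing to COX4, switch to a total protein stain.
3. Repeat with independent harvests to establish your wild-type range. Complex IV activity below that range indicates deficiency, and consistently low COX4 indicates reduced abundance.
4. Describe complex IV as intact in these fibroblasts only if activity and several subunits match the littermates. Until then, leave it unclassified.

This caution comes from a small amount of human fibroblast evidence, and your activity measurements will show whether it applies to this mouse. Either way, steady MT-CO2 does not make the allele mild, and embryonic heart may be more impaired than cultured cells.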